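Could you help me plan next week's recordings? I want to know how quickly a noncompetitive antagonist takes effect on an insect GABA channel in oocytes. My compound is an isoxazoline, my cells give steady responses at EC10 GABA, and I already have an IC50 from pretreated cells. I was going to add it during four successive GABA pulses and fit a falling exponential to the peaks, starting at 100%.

Look at the first pulse before fitting, because allosteric antagonists can initially potentiate, which your curve forbids. Lotilaner arriving with low GABA on unexposed fly RDL peaks near 130% of control, and only subsequently near 70%. Evidence beyond that pairing is lacking, so test yours.

Give a never-exposed cell five 30-second GABA pulses, one per minute, then introduce drug and GABA simultaneously. Express each pulse's peak and end current separately as percentages of the last control's. Run fipronil, which should inhibit immediately, and an inactive enantiomer, which should change little.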